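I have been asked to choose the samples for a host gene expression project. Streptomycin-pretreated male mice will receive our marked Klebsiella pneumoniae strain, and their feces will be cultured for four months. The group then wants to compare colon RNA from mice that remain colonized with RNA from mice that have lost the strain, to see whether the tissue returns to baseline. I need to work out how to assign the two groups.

A mouse can have negative fecal cultures for two to three months and still carry Klebsiella in its gut. That is established in this kind of model, although nobody knows why. If I sort animals by their pellets, my supposedly recovered group could contain carriers, and I might describe expression during ongoing carriage as a lasting change after bacterial loss.

So the assignments have to wait for necropsy. I will keep all the mice to month four, preserve colon tissue for RNA, and collect contents separately from the proximal intestine, ileum, cecum and colon. I will dilute and plate those and a fresh pellet on our selective medium, confirm the colonies, and record loads, detection limits and the fraction positive at each site.

That allows three categories: shedding, carrying without detectable shedding, and undetected at all sampled sites. I cannot call the third cleared, because low loads can escape either culture. Shedding duration gets its own column, and I will choose the RNA samples once the segment plates are read.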